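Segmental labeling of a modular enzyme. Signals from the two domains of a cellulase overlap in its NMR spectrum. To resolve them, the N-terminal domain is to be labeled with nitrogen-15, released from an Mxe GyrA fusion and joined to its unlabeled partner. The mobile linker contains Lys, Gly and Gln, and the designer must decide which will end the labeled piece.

Glycine is the better first choice, despite its low rank in cleavage tables. Only fusion that survives expression can become thioester, and the favored lysine and glutamine may lose almost half to hydrolysis in warm cultures. Glycine junctions mostly remain intact, yet yield ample fragment after at least 12 hours at room temperature in 200 mM MESNA with strong HEPES buffering at pH 7.4. Because the evidence is limited and varies by laboratory, verify survival on a thiol-free gel and test ligation with unlabeled material before purchasing isotope.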